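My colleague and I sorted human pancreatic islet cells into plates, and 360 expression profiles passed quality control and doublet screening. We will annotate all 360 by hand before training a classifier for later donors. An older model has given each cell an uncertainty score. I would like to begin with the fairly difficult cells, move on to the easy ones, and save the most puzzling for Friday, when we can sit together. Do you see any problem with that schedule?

Finish all 360 labels before fitting the classifier, just as you intend, and work in whichever order suits you. Favoring moderately uncertain cells is harmful when a limited budget means they displace the most uncertain ones from the training set. Selection around the 75th percentile can then perform worse than a random pick. Since you are annotating every cell, nothing gets displaced, and the same cells enter training under any schedule.

Start with your fairly difficult group and use it to agree on marker criteria. Apply those criteria to the easy group, then settle the puzzling cases together on Friday. If that discussion changes a definition, go back over the earlier calls it affects. Check that every cell has either an identity or a written reason why none could be assigned, and then train as you normally would.

There is no need to retrain and rerank between batches, because you have no selection to make. To see how well the model transfers, check it against hand labels from a new donor.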